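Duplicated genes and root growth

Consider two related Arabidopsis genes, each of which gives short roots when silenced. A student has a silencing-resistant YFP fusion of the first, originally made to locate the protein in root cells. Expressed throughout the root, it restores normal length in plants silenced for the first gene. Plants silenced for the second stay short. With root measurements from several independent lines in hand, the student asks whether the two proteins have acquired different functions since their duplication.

Answering requires untagged protein. YFP may leave a protein active enough to fill its own role completely but too weak to fill its relative's, so the successful rescue cannot validate the failed one.

Introduce each resistant, untagged gene into both silenced backgrounds, with the fusion alongside. Check protein levels by immunoblot, and compare roots with unrescued and normal plants. If the untagged first protein replaces the second, it can substitute at that dose. Divergence is supported if it fails despite adequate expression and self-rescue, while the second protein succeeds.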